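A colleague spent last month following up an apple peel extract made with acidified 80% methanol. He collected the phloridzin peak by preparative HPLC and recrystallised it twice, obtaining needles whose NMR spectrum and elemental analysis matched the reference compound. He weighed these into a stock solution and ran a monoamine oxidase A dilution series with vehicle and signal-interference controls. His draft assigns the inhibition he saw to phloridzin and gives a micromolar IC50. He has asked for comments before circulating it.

Start by establishing what actually went into the wells. Here it was a chromatographically isolated, twice-recrystallised compound of verified composition, and that supports his interpretation.

The mention of apple and acidified methanol might give a reviewer pause. Supernatants prepared from the flesh in this way can hold a good deal of thaumatin-like protein, and the protein fraction has its own activity against monoamine oxidase A. Anyone assaying such a supernatant should find and separate the protein before naming phenolics as the inhibitors. His purification has already left that material behind, however, and the analytical data describe the very crystals he tested. Asking for electrophoresis or a size-exclusion run would add work without changing the conclusion.

The remaining review is routine. He should make sure that the molar mass used for the stock includes any water of crystallisation, that the concentrations bracket half-maximal inhibition, and that the fitted value has a confidence interval. With those details in place, he can circulate the draft, reporting an in vitro IC50 for phloridzin in micromolar units as planned.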